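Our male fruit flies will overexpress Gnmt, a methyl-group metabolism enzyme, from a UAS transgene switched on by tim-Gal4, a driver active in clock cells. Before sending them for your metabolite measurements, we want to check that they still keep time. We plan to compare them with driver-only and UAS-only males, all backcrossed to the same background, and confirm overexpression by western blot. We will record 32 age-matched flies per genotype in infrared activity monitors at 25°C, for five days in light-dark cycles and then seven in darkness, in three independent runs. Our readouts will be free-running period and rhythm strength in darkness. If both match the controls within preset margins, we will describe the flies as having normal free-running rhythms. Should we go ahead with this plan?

The claim at stake is a narrow one, that these males have normal free-running rhythms, and period and rhythm strength in darkness measure that directly. Are there enough flies to support it? Three runs of 32 give 96 per genotype, or about 80 after losses. With a typical spread in period of half an hour, the standard error of a difference between genotypes is about 0.08 hours. The 95% interval is then roughly ten minutes either way, comfortably inside a margin of half an hour. For rhythm strength, a 30% spread between flies gives a standard error near 5%, enough to expose substantial weakening. The independent runs will show whether either result wanders between batches.

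Is a week of darkness too short? A half-hour change in period accumulates into three and a half hours of drift over seven cycles, which is easy to see in activity records. Very slow damping could escape notice, but a week is an ordinary span for this description, and five days of entrainment beforehand is ample.

Could the driver or insertion mislead the comparison? Gal4 drivers can shift period by some tenths of an hour on their own, which is comparable to an effect worth detecting. However, the driver-only males carry that same shift, the UAS-only males cover insertion effects and leaky expression, and backcrossing removes most background differences.

Might the flies look normal simply because the enzyme was never raised? Gal4 works well at 25°C, tim-Gal4 is strongly active in the pacemaker neurons, and the western will check overexpression. The blot cannot resolve those roughly 150 clock neurons individually, but the conclusion concerns the behaviour of this genotype, which is the same one being sent for metabolite measurements.

I am confident that the design supports the intended statement. Go ahead as planned, and if both readouts fall within the preset margins, describe the flies as having normal free-running rhythms.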